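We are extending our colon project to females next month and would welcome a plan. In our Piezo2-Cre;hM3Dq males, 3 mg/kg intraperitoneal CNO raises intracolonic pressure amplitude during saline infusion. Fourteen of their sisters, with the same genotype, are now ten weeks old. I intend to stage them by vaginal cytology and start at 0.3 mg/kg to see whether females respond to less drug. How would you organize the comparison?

Switch to Piezo2-Cre mice without the hM3Dq allele, and deliver the receptor only to colonic afferents. Do not dose those sisters. Male doses kill such females, and anything above roughly 0.01 mg/kg can cause prolonged labored breathing at any estrous stage. Intrathecal delivery also causes dyspnea, and adding virus would not remove their inherited receptor.

Mix about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Inject it into the colon's muscle wall at four points over 1 cm, about 3 cm from the anus, missing the lumen and vessels. Two months later, take a baseline, give 2 mg/kg CNO intraperitoneally and retest within one to two hours, observing the first females closely. Afterward, check that mCherry is present in the T13–L2 and L6 ganglia and absent from L4.

Prepare males identically as positive controls, analyze the sexes separately and test the sex-by-treatment interaction. Properly labeled females may show no hypersensitivity, which alone is no reason to escalate. The supporting evidence is limited, so report confidence intervals to show what effects remain possible.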